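Calcium spikes can continue in cells whose ORAI entry channels have been disabled by a pore mutation, even though a standard influx assay reads flat. Deleting the channels altogether stops the spiking. Probably an undetectable inflow keeps refilling the cells' stores. A remainder that one test misses can thus govern a process that sums it over time.

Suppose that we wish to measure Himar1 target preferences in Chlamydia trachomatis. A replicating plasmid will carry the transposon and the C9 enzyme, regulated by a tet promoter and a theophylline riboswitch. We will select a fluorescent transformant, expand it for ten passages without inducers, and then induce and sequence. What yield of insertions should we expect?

An early success is being taken as evidence of lasting silence, although a weak activity may reveal itself only cumulatively. Recovering a transformant resembles the flat influx trace, while ten passages, like sustained spiking, provide the more sensitive test. Each premature transposition risks destroying a donor or an essential gene.

We may well obtain no library. Even with both switches, C9 transformants of Chlamydia can be gone after some four to six passages. That timing is particular to this host, and leakage is its probable rather than proven explanation.

Deletion gives the calcium researcher a true zero, but we need our enzyme later. The rule is to use the most active variant that the host will carry for the full production period. Replace C9 with E137K by restoring glutamine 131, and keep both switches. This version propagates stably and still makes insertions, though saturation isn't assured. Compare it with empty vector over ten selective passages, then sequence induced and uninduced samples, counting only unique transposon-chromosome junctions.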